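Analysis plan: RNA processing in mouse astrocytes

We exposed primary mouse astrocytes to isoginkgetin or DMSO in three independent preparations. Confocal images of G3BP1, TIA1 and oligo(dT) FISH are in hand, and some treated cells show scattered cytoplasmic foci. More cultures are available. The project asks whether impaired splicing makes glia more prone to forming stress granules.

**Primary comparison.** Challenge DMSO and isoginkgetin cultures with 0.25 mM arsenite for the final 30 minutes, keeping unchallenged partners for both. Splicing inhibition is expected to suppress assembly, which our existing images cannot reveal because resting controls have almost no granules. Start with 100 μM isoginkgetin for 4 hours and titrate, since the evidence comes mainly from one human cancer line.

**Outcomes.** Record the percentage of positive cells and granule area at several pretreatment times, because granules may shrink before they disappear. Nest areas within preparations for statistics.

**Identity of the foci.** Our current markers also label other assemblies. Before interpreting counts, run these tests with arsenite granules as the positive control:

1. Co-stain G3BP1 with eIF3b, eIF4B and RPS6, scoring each separately by line profile.
2. Apply cycloheximide (100 μg/ml, 30 minutes), which dissolves canonical granules by trapping mRNA in polysomes.
3. Pretreat with ISRIB (5 μM, 3 hours), and measure phosphorylated relative to total eIF2α.

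Foci that behave like madrasin puncta, lacking these markers, resisting both drugs and arising without increased phosphorylation, will be called "stress-like granules", as will untested foci. Judge the tests together, since noncanonical stress granules can lack eIF3 or bypass eIF2α.

**Confirmation.** Repeat with pladienolide B, with SF3B1 knockdown, and with thapsigargin as the stressor.

**Mechanism.** Cytoplasmic mRNA depletion is the probable cause of suppression. Verify that arsenite still raises eIF2α phosphorylation, that cytoplasmic FISH signal falls, and that washout restores assembly. Check transcription with ethynyluridine, because blocking it also suppresses granules. Attempt rescue with transfected mRNA, expecting partial recovery. Include transfected cultures without arsenite, as mRNA alone can induce granules in up to half of cells.

**Reporting.** Until the challenge is complete, state only that isoginkgetin induces foci containing the markers tested, without attributing them to impaired splicing.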